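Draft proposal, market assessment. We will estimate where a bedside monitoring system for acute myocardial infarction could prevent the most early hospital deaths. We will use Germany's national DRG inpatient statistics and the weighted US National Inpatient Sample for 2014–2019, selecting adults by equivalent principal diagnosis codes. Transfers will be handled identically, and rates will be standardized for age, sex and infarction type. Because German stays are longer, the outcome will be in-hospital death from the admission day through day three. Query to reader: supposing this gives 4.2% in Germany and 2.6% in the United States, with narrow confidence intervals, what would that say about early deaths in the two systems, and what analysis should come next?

A gap of 1.6 percentage points would be far beyond sampling error, so I need to ask what gets a patient counted. Standardization handles age, sex and infarction type, and transfers are treated alike. The short window removes most of the effect of longer German stays. Some Americans will go home before day three and die there, but people judged fit for discharge should contribute too few deaths to explain this much.

Equivalent codes can still carry different patients. More liberal diagnosis of small infarctions would dilute mortality, and principal diagnosis rules are not identical. That could contribute, although standardizing by infarction type absorbs some of it.

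The word "inpatient" worries me more. An American who reaches the emergency department with an infarction and dies before formal admission generally never enters the National Inpatient Sample. In Germany, a comparable patient receiving emergency hospital treatment is much more likely to become an inpatient case, even if death follows within hours. The same clinical course can then be a death in one database and absent from the other. Restricting the outcome to the first days concentrates the comparison exactly where this boundary matters.

Could it be large enough? Roughly 1.7 omitted deaths per hundred US admissions would close the gap. I can't assume that many, but infarction deaths cluster in the first hours, so a substantial contribution is plausible. A gap concentrated on the admission day would fit, though it would not prove the explanation. Counting the missing patients is more direct, and it matters commercially because deaths during arrival resuscitation offer little opportunity for bedside monitoring.

I would read this as higher recorded inpatient mortality in Germany, without concluding that early survival is worse or the market larger. Different admission boundaries are a serious risk, of uncertain size. Next, I would add infarction deaths before admission from the US Nationwide Emergency Department Sample to both the US numerator and denominator, then repeat the standardized comparison by day of death.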